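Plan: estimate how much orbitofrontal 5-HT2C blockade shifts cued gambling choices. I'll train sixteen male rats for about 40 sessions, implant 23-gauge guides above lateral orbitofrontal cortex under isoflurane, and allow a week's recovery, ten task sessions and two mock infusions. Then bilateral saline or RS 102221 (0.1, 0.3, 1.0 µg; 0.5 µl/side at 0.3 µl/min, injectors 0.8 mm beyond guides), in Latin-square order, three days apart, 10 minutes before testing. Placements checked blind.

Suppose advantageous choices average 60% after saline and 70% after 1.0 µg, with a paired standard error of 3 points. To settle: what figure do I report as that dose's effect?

A Latin-square infusion design makes each rat its own control. The saline and drug sessions share the same surgery, guide tracks, injector depth, fluid volume and handling, so subtracting one from the other isolates the effect of adding RS 102221.

Cannulae and repeated infusions do injure some cortex. Could that produce the shift? A fixed effect of implantation is present in both conditions, and the rats have had recovery time and ten sessions to settle. Damage accumulating over the four infusions would have to fall preferentially on the 1.0 µg sessions, but the Latin square puts each dose in each position equally often. It could add a little scatter, which the paired standard error already includes.

I report the effect of 1.0 µg as **a 10 percentage point increase in advantageous choices over saline**, from 60% to 70%, with a standard error of 3 points. With all sixteen placements accepted, t is 2.13 on 15 degrees of freedom, giving a 95% confidence interval of about 3.6 to 16.4 points.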